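A hasty reader of a blank co-precipitation blot might decide that two membrane proteins never bind between cells. Yet if each cell population expresses only one, the test can omit a requirement: some baits capture a neighbour's protein only when their own cell makes it too. Repetition just reproduces the blank.

Generally, when preparation takes away something that supports an interaction, the assay underestimates it until that support is present.

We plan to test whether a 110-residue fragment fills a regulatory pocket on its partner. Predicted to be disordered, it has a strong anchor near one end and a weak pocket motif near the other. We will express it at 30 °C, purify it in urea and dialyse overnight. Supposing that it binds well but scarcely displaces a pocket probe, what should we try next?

The counterpart of the missing membrane partner is probably local structure that orients the weak motif while the anchor is bound. Urea could abolish it, leaving good binding and the false impression that the pocket is ignored. The remedy differs, because no ingredient can simply be supplied, and removing urea may not restore the shape.

Treat the fragment as having a native conformation to protect, although that structure is inferred and the evidence is limited.

1. Check intact mass to exclude loss of the terminal motif.
2. Prepare it again by cold lysozyme lysis in 50 mM phosphate, pH 8, with 300 mM NaCl, avoiding denaturants and heat.
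3. Compare both batches for overall affinity and probe competition.
4. Choose the batch by competition, where any damage should show most clearly.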